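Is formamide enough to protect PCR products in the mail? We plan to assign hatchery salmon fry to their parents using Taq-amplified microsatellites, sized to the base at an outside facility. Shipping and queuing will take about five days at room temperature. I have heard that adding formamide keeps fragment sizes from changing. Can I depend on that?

Yes. Three volumes, added straight after cycling, prevent the shift for at least ten days at room temperature. Untreated, Taq keeps working. In the Y43CS Y-STR kit, susceptible alleles turn into clean peaks about one base too long within days, and chilling only slows this. Your salmon panel is conceivably vulnerable too, which would risk excluding true parents, so compare fresh and stored product before ever mailing it untreated. Freezing at −20°C or about 3 mM EDTA also works. For this shipment, add 30 µL formamide to each 10 µL reaction.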